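A HeLa cell stained with SiR-actin can bulge with membrane blebs while still dividing on time. The dye probably grips actin filaments tightly enough to stabilise them, distorting the outline it was added to reveal. A weaker-binding version disturbs cells less. Any label that binds working machinery can change that machinery, even while routine health checks look fine.

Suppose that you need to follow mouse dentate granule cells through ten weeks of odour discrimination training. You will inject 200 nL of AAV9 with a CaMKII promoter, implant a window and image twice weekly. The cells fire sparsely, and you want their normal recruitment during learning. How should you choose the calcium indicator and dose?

Here too, every subject carries a label that binds something the cell works with, so no group shows the undisturbed state. The indicator corresponds to the dye, and excitability to cell shape. The direction has to be learned separately: GCaMP6s makes granule cells more excitable, possibly by buffering calcium, and the rise could pass for learning.

Strong expression of GCaMP6s or jGCaMP8s in these cells can cause generalized seizures, typically 6–8 weeks after injection. Comparably delivered GCaMP6f rarely does, on limited evidence. Rank seizure risk above sensitivity.

1. Choose GCaMP6f, accepting that you will miss more small events.
2. Pilot dilutions for all ten weeks with the implant, and take the lowest usable dose.
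3. Record EEG, EMG and video for 24–48 hours weekly in pilot mice and GFP controls.
4. Analyse affected mice separately, and compare learners with untrained mice at the same time after injection.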